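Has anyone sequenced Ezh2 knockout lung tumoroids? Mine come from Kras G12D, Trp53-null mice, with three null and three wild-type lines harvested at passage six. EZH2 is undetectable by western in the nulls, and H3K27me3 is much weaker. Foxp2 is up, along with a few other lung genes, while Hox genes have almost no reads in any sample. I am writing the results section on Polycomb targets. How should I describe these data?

Describe the Hox genes as unexpressed in both genotypes, omit their fold changes, and lead with Foxp2. Your westerns already confirm the knockout. The familiar Hox derepression occurs when these cells grow as monolayers, so it is the wrong benchmark for tumoroids or tumors. Null tumoroids keep residual H3K27me3 at Hox and other master-regulator promoters, whereas lineage genes like Foxp2 lose it and rise. To verify this in your lines, map H3K27me3 and look for retained Hox peaks alongside at least a twofold drop at Foxp2.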